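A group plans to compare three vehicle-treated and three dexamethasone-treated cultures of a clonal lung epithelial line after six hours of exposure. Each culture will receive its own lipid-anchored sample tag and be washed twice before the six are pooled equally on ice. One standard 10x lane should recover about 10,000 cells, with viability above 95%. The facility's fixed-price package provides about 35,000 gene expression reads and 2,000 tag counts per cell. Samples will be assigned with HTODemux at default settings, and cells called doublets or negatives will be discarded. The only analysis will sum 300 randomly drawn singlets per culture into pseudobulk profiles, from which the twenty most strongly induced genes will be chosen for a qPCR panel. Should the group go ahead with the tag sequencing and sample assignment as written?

The main way this could mislead you is if treated and control cells passed through sample assignment differently, leaving unrepresentative singlets.

Dexamethasone could alter the cell surface somewhat, but lipid anchors insert into the membrane without needing a regulated protein. With one clonal line and only six hours of treatment, there is little reason to expect a poorly labelled subpopulation containing the strongest responders.

Tags can also move between cells or be carried by debris, which could blur the comparison. Two washes, pooling on ice and viability above 95% all limit that. A little misassignment would compress the largest fold changes, but strongly induced genes should remain conspicuous.

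HTODemux can struggle when counts are sparse or a tag lacks a clear negative population. Here, 2,000 counts per cell is ample for six tags, and equal pooling leaves five-sixths of the cells to represent background for each one. Doublets within a culture will escape detection, but they merely combine cells that belong in the same pseudobulk.

Discarding cells might leave you short, except that you expect about 10,000/6 = 1,667 per culture. Even losing half would leave 1,667/2, or about 830, well above the 300 required. Each profile will then represent roughly 300 × 35,000 = 10.5 million reads before duplicate removal, which is enough to find large glucocorticoid responses, even if genes near twentieth place swap ranks.

Yes, the group should go ahead as written. I am confident that you will recover enough correctly assigned singlets from every culture to choose a sound qPCR panel.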